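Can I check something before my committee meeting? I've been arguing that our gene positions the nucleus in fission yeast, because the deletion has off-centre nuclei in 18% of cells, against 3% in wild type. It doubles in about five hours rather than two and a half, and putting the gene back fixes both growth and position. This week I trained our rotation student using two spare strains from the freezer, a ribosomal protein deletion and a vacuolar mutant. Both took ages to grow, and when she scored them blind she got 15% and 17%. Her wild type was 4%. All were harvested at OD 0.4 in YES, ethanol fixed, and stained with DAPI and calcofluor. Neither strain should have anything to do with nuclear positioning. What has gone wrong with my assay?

Probably nothing has gone wrong with your assay. Your student scored blind and reproduced your wild-type value. The likeliest explanation is that slow or sick cells often have off-centre nuclei under these conditions, and her strains were useful controls for that. Your 18% is very close to their 15% and 17%, so it doesn't currently support a specific positioning role. The rescue can't separate the explanations, because it also restores growth.

Before the meeting, measure both strains' doubling times and reanalyse your existing images. Record nuclear distance from the cell midpoint as a fraction of length, comparing mononucleate, unseptated cells of similar length. Altered size or more growth from one end could explain the offsets. Check septum position in the calcofluor images too, since the nucleus sets the division site.

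Next, score all four strains together, blind, alongside wild type slowed to about five hours with low-dose cycloheximide. Include live cells with a nuclear marker, in case sick cells distort more in ethanol. The strongest direct test is to displace nuclei by centrifugation and follow recentring and microtubules. A defect beyond that of growth-matched controls would revive your argument.

I'd show the committee her result and say: "The deletion has off-centre nuclei, but two unrelated slow growers do too, so I'm testing whether this is secondary to poor growth."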